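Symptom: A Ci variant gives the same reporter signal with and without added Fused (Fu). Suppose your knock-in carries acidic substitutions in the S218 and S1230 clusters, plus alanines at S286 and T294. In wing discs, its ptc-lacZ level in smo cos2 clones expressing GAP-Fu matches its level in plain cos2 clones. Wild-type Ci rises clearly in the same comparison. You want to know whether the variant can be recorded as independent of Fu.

Recording it as independent of Fu would turn a result obtained without Cos2 into a claim about normal signalling. When the S218 and S1230 clusters carry acidic mimics, stimulation without Cos2 depends on S286/T294, so a flat result is unsurprising. Variants missing Fu sites can stay flat or fall in these clones and still respond with Cos2 present. Cos2 may help Fu activate a partly equipped Ci, but this has not been established.

Work through the following checks.

1. Confirm the setup. The knock-in should be the only Ci source, and ptc-lacZ should be normalized to control anterior-posterior borders from the same experiment. Keep a separate cos2 baseline for each allele.

2. Restore the scaffold. Express GAP-Fu in smo clones with intact cos2, for both the variant and wild type, and compare with smo clones lacking the transgene. This can reveal a response that your present genotypes miss.

3. Test the natural signal. Compare the variant's border in normal discs and fu^(mH63) discs, which lack Fu kinase activity. A stronger signal in normal discs shows that Fu contributes. A variant with little response in clones can reach roughly three-quarters of normal border activity this way. Retain the clone data, since borders can mask partial defects. This step and the previous one carry most of the weight.

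4. Stain full-length Ci, so that differences in amount are not mistaken for differences in activity.

5. Map all changes against S218, S286/T294, S1230 and S1382. Use separate point mutants before crediting any single site.

6. If repeats show a decrease that matters to your conclusion, compare smo cos2 clones with and without GAP-Fu, verifying that wild type rises. If the fall persists, use kinase-dead Fu. An equal fall implicates excess protein, and its absence implicates kinase activity.

For now, record "no increase detected without Cos2". If either step 2 or step 3 shows activation, classify the variant as responsive to Fu.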